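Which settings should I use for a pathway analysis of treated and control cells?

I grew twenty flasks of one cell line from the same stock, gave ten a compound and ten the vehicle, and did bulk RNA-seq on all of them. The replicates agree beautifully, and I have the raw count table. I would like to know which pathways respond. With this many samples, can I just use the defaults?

Best answer: A default run could report pathways that contain no more changed genes than chance would give. With very similar flasks, the signal-to-noise score in gene-set enrichment analysis (GSEA), (μ1 − μ2)/(σ1 + σ2), rises with read count. A handful of abundant responders can dominate a set, and shuffling sample labels removes those extremes from the null. Ten replicates per group won't protect you.

Estimate dispersions from your raw counts in edgeR. Values around 0.01 or lower are a strong warning. Then compute the scores from median-of-ratios normalized counts, order genes by mean count, and draw a boxplot for every 1,000 genes.

If the boxes keep widening beyond a few tens of reads, submit all expressed genes, ranked by signed score, to preranked GSEA with gene-set permutation and the classic, unweighted statistic. If they stay level and most dispersions exceed 0.1, label permutation is reasonable.

Gene-set permutation overstates significance when genes are correlated, and which approach controls errors better overall is unsettled, so confirm important hits with camera, which allows for correlation.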